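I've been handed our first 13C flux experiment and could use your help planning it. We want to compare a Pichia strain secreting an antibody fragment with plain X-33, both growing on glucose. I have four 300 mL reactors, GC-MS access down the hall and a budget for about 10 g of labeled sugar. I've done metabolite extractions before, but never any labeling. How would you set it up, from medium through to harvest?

I'd run glucose-limited chemostats, two per strain, so growth rate differences don't confound the comparison. Check that your fragment uses a promoter such as GAP, because glucose represses AOX1.

Use 150 mL of mineral medium with ammonium, biotin, trace salts and 10 g/L glucose, without yeast extract or amino acid mixtures, which dilute the label. Hold 30 °C, pH 5, oxygen above 30% saturation and a dilution rate of 0.1 per hour.

Although sold as wild type, X-33 has a partly defective His4 enzyme and grows more slowly without histidine, which could skew the comparison if your producer carries normal HIS4. Give both strains unlabeled histidine from preculture onward, starting at 75 mg/L, and check in flasks that doubling it doesn't speed growth. Exclude histidine's labeling from the fit and include its uptake in the model.

After five volume changes unlabeled, switch to identical feed with 20% uniformly labeled glucose for another five. That takes 1.5 g of label per reactor, leaving enough for a third replicate each. If the pentose phosphate split matters most, use 80% [1-13C] and 20% uniformly labeled glucose. Running 100 mL at 5 g/L for three volume changes uses the same amount, but requires correcting for leftover unlabeled biomass.

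Measure dry weight, glucose, residual histidine, byproducts, fragment titer and ideally off-gas to constrain the model. Harvest 5 mL samples at the last two volume changes, then wash and freeze the pellets. Protein labeling is stable, so you needn't quench. Hydrolyze overnight in 6 M HCl at 105 °C, dry, derivatize with MTBSTFA for GC-MS, and fit in INCA with natural isotope correction.

Rehearse everything unlabeled first, including the GC-MS, so mistakes cost only ordinary sugar.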